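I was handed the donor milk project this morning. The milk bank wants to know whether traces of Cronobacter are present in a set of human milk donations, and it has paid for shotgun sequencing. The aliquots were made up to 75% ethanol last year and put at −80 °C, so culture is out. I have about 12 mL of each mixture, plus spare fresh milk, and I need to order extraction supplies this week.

My instinct is to extract everything, since ethanol damages membranes and a host depletion nuclease might digest the bacterial DNA too. But then nearly all my reads would probably be human. Depletion can work on milk stored this way, so I'll order HostZERO.

The evidence only covers Brucella with that kit, so I must check Cronobacter myself. I'll spike spare milk, preserve it, and compare depleted and undepleted halves beside unspiked milk. I'll commit if target reads per million climb well clear of background.

For each preparation, I'll thaw and mix 4 mL, spin at 16,000 × g, drain thoroughly and resuspend in 200 µL of PBS. Depletion must finish before bead beating, which takes 3 minutes at 50 Hz in the precooled mill. If yields fall below 2 ng/µL, I'll put 50 µL into TruSeq Nano. Any Cronobacter hit from Kraken2 gets a BLAST check.

Each kit also needs a sequenced blank, or I could mistake reagent Pseudomonadaceae for something the donors' pumps introduced. I'll keep some milk undepleted in case anyone asks about staphylococci, which depletion can reduce.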